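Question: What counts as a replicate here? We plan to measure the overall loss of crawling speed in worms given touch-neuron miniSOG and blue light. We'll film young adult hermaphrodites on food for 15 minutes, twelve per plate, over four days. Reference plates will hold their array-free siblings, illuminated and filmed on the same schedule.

Best answer: Replicates depend on what the reference group measures. When a control receives part of an intervention, it can share the outcome, and no sample size recovers the difference that cancels. Unlit miniSOG carriers can do this by crawling poorly already, although labs disagree and anyone using them as controls should check.

That requires the control to carry the construct, and your siblings lack the array. Any slowing in darkness therefore counts toward the overall loss you want to measure.

Go ahead with the usual analysis. Treat each plate as a replicate, run both groups daily, and include day as a block. Report the speed difference, with its confidence interval, as the combined effect of transgene and ablation.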